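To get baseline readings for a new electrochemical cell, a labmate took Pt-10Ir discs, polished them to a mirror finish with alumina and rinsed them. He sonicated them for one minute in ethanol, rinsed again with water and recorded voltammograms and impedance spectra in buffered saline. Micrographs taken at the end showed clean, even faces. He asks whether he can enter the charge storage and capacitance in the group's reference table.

Sonicating and then imaging only the finished part can mislead when platinum-iridium carries fragile laser-made pillars. After femtosecond texturing near 10 J/cm², a minute in ethanol can remove structures up to 5–10 µm across and depress the electrochemical values, with no obvious sign of harm. Such parts are better cleaned with a CO₂-snow jet.

These discs, however, were polished to a mirror finish. They have no such structures to lose, and a short ultrasonic bath is an ordinary way to dislodge polishing residue. His preparation is appropriate, and there is no reason to change cleaners or repeat the work with earlier images.

He can process the data as usual. Charge storage capacity is the time integral of absolute current through one full cycle, divided by the disc's geometric area. Capacitance comes from fitting a Randles circuit to the spectrum and should also be given per area. Both can go into the table, along with the scan rate, potential window, electrolyte and spread between discs.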